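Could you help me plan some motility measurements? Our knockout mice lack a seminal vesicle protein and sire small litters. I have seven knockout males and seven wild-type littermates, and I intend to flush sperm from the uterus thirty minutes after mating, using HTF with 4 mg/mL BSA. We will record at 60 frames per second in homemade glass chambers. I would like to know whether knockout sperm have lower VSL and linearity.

Fix your chamber surface before comparing genotypes. Despite the BSA, expect most fresh ejaculated sperm to become tethered to glass by their heads, which lowers both outcomes. Gland secretions are the probable cause, so your knockout might alter stickiness and appear to alter swimming.

1. Coat warm, clean slides and coverslips in molten 0.5–1% aqueous agarose, then drain and dry. Assemble them facing inward over 100 µm spacers, wet with 37°C HTF and drain again.
2. Validate this coating, as its success is not guaranteed. Load fresh uterine flushes from each genotype into both coated and uncoated chambers. Don't substitute epididymal sperm, which barely adhere.
3. Score motile cells on video as free, intermittently tethered or continuously tethered. Proceed when total tethering is around 10% or lower and beating is unimpaired. Otherwise, check film coverage or try poly-HEMA.
4. Keep your thirty-minute collection time and film after a brief, constant delay.
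5. Derive VSL and linearity from untethered tracks, and report tethering per male. Should the genotypes differ in tethering, check whether including those tracks alters your verdict.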